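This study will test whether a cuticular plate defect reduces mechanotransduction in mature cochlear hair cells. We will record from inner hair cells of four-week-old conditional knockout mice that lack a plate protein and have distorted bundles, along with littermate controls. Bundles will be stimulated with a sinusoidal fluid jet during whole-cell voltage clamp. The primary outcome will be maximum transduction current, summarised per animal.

Could a sinusoid understate what these cells can produce? Our best guess is that it could. It does so in immature Gipc3-knockout inner hair cells, whose malformed bundles yield more current following an excitatory step. Why would that be? Most plausibly, a safe sinusoid leaves some functional channels closed.

Because stronger drive can tear rows apart, amplitude will stay moderate. Pilot cells of both genotypes will receive two identical bursts, alternately with and without an intervening step toward the tallest row. The step will start small and increase, under visual inspection, until the second response stops rising. A weak stimulus at the beginning and end will assess recovery.

For each cell we will report both burst currents and calculate gain as the mean second response divided by the mean first. Sweeps following row separation will be excluded, and responses lacking flattened peaks will be entered as lower bounds.

If peaks flatten safely and the step adds nothing, the main study will use the sinusoid alone. If there is a step-dependent gain and bundles recover, every cell will receive the step protocol.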